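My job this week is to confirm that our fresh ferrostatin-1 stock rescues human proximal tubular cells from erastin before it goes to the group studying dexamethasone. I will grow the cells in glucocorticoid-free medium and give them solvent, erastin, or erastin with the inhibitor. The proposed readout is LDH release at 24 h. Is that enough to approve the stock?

Above all, I need to compare erastin with and without the inhibitor at a time when erastin alone clearly kills. Without that death, there is nothing to rescue.

I would want early and late readings if I were judging dexamethasone pretreatment. In a tubular line where that has been examined, the steroid pushes erastin-induced death above vehicle at 16 h and holds it below vehicle at 24 h. But my wells contain no glucocorticoid, and I am drawing no conclusion about one. Who uses the stock afterwards has no bearing on this check, so one endpoint answers my question.

I will set up solvent wells, 5 µM erastin wells, and wells with erastin plus 1 µM ferrostatin-1, keeping the final solvent concentration equal. After subtracting the medium background, I will express release as a percentage of total LDH after lysis.

I am keeping the single 24 h reading. If erastin causes clear death and the fresh inhibitor brings it close to the solvent level, I will approve the stock.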